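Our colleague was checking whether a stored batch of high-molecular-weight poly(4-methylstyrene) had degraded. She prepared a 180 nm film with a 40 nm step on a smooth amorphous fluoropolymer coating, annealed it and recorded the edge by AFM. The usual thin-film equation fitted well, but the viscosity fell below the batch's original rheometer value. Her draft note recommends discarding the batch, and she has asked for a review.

The detail that matters is a long-chain film only 200 nm thick on a low-energy coating. Slip there can mimic low viscosity without spoiling the fit.

For polystyrene on this surface, the slip length b levels off at 300–350 nm above roughly 100 kg/mol, even in gentle levelling. Its scale is monomer size times the number of monomers between entanglements, and only short chains stay at tens of nanometres. A no-slip fit divides the true viscosity by about 1 + 3b/h₀, where h₀ is the base plus half the step. Similar slip here would make it about sixfold too low.

Those numbers are not established for her polymer, so she should measure b. She should anneal identical films on bare silicon and the coating together, then fit the silicon profile with b = 0 in ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³]. Holding v and the thicknesses fixed, she can fit b on the coating and confirm it at a second thickness. Only the silicon viscosity, surface tension divided by v, should decide the batch's fate.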